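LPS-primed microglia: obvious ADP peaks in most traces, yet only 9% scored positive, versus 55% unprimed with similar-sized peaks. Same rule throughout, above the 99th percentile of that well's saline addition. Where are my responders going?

Most likely they're falling below an inflated threshold. If primed microglia respond to the saline addition or fire spontaneously, each well's 99th percentile rises, and real ADP peaks score negative.

1. Compare cutoffs and saline traces between groups. Once over 1% of cells react, that percentile lands among real responses.
2. If peaks follow saline immediately, suspect mechanical stimulation and ATP release. Add temperature-matched saline slowly against the wall, and allow recovery before ADP.
3. If peaks also precede saline, they're spontaneous. Record a longer baseline and compare each cell's activity before and after ADP.
4. If cutoffs match, check that lingering calcium isn't inflating the pre-ADP baseline.

If cutoffs are inflated, rescore with each well's saline mean + 3 SD, capped at one fixed ceiling, using equal saline and ADP windows. Set the ceiling above unprimed saline noise and below clear ADP peaks, provided these separate well. Report the percentage exceeding the ceiling after saline too, since saline reactivity may itself reflect priming. Those cells may respond to any addition, so also compare ADP responses without them.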